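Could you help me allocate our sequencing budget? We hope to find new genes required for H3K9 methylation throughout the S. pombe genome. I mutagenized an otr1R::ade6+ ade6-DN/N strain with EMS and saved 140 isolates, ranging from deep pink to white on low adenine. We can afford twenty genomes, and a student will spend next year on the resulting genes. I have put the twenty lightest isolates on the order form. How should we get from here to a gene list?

Rebuild the order around pink isolates that match a clr4∆ control carrying ade6-DN/N. In that background, cells with no H3K9 methylation stay pink. The familiar near-white clr4∆ colony belongs to ade6-m210 strains. Your lightest twenty could give the student a year of chaperones, RNA polymerase II factors and pigment defects.

1. Plate all isolates with the parent and that control for four days at 30 °C, and shortlist by resemblance to the control. Experience with these colors varies between labs, so verify where clr4∆ falls on your medium.
2. Restreak the matches, giving lower priority to any that are very slow or temperature-sensitive on rich medium. Do not rank by growth without adenine, which favors chaperone mutants.
3. Measure tlh or cenH RNA by RT-qPCR. A strong rise points to general heterochromatin loss, while RNAi mutants keep these largely silent.
4. Sequence isolates whose H3K9me2 ChIP signal, normalized to act1, is at background at both dg and tlh.

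Freeze the whites separately if noncanonical regulators might interest you later.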